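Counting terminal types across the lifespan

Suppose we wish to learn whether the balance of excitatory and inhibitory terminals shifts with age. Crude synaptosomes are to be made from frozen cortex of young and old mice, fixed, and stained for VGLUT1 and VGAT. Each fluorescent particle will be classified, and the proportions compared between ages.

The count requires that each particle represent one terminal. Formaldehyde undermines this by clumping the suspension, even at 1% for 10 minutes at 4°C with a glycine quench. Ethylene glycol bis(succinimidyl succinate), abbreviated EGS, causes no visible extra clumping. The evidence for this contrast is qualitative imaging.

Resuspend the pellet in ice-cold PBS and pass it once through a 27-gauge needle. Fix for 10 minutes with 2–2.5 mM EGS in PBS, then quench in 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Apply the suspension to positively charged glass for an hour. Retention is supported only anecdotally, so compare fields before and after washing.

Aggregates also form without fixation and increase with pelleting and time. Keep both low and equal across ages. An unfixed control reveals only what fixation adds, and a dilution series reveals only chance neighbors. Here the stains supply the missing test, because VGLUT1 and VGAT seldom share a terminal. Count the double positives, and if they appear, trim spins and delays and recheck before attributing any difference to age.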